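A forest score of 40 on a merged land cover map may mean patchy trees, or it may mean that the source maps disagree. A plant living where mapping is poor can therefore appear to avoid forest, grassland and farmland alike. I mention this because any number with two sources can single out a group for the wrong reason.

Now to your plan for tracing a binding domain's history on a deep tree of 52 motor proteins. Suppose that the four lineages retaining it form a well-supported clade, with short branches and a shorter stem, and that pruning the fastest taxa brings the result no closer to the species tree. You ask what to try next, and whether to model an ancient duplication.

Your four differ from the rest in more than their proposed ancestry, and a score sensitive to that difference would set them apart anyway. Read support for the forest score, and amount of change for map agreement. The mechanism is peculiar to trees: fast lineages attract one another, probably leaving the slowest united by what they never lost. The domain may add shared constraints. You could end up inventing a duplication to explain nothing more than conservation.

Please test whether these are just the least diverged sequences, setting your tree aside. Count their unique substitutions at almost invariant columns, along with everyone else's. Attach 100 random sequences, one per parsimony analysis, to reveal the divergent branches. Prune groups that collect at least 5% and repeat, some four rounds in all, since one pruning leaves moderately fast lineages behind. If low divergence or the domain alone predicts membership, describe the clade as possibly real but indistinguishable from artifact, and examine intron positions before modelling any duplication.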